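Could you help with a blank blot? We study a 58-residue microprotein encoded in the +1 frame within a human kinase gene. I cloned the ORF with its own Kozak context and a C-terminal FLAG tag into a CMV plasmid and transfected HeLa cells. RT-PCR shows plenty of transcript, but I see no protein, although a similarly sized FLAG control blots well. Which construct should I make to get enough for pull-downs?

Try restoring all the native sequence from the transcript's 5′ end to your start codon, with its upstream AUGs mutated. Trimming to the Kozak context looks efficient because it removes competing starts. However, recognition of a start can depend on sequence much farther upstream, and without it ribosomes may scan past yours.

1. Compare your current plasmid with two new ones, carrying the intact native leader and its AUG-free version. Keep the tag and 3′ sequence identical. Even the intact leader may win over the short one, because its benefit can outweigh repression by its AUGs.
2. Measure protein and mRNA after plasmid transfection in HeLa cells. More protein at similar mRNA levels points to better translation. Avoid screening by another route, since the advantage can shrink with transfected mRNA and reverse in extracts.
3. Mutate the microprotein's start codon in the best construct and confirm that the band disappears before scaling up.

Evidence for this effect is narrow, and many small ORFs express well alone, so let the comparison decide which plasmid you use.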